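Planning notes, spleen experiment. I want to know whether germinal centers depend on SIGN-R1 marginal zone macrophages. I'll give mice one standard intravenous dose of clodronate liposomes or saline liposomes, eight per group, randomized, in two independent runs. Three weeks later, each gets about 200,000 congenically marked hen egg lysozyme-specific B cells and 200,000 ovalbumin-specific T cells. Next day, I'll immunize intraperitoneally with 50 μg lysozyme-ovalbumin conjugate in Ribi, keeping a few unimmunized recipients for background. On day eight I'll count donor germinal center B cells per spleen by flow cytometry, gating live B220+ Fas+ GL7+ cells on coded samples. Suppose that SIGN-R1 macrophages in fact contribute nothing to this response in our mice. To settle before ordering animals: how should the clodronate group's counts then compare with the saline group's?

The counts should be about the same in both groups, within ordinary mouse-to-mouse scatter, and both should be well above the unimmunized background.

Clodronate does kill other splenic phagocytes and temporarily reduces marginal zone B cells, so could that lower the counts even if SIGN-R1 macrophages are irrelevant? Those losses would have to persist into the response, and the three-week wait makes that unlikely. Roughly, dendritic cells and red pulp macrophages return within one to two weeks, and metallophilic macrophages and marginal zone B cells largely recover over two to three. SIGN-R1 macrophages take a month or longer, leaving them as the main population missing at immunization. Free clodronate clears quickly, so the donor B and T cells will never meet a meaningful dose.

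Both groups therefore get the same precursors, antigen and adjuvant in spleens that have largely regained what this response needs. I'll order the animals as planned and expect a clodronate-to-saline ratio near one, comparing within each run because absolute counts may shift between runs.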